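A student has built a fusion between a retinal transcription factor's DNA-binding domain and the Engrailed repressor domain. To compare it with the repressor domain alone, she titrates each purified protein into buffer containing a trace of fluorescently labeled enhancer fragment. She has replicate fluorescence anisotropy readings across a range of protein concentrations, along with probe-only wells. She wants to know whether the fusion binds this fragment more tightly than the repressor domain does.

Compare the two binding curves directly, using the repressor domain as the control. The reason follows from how the signal forms.

Free DNA tumbles quickly and has anisotropy r0. Bound DNA tumbles more slowly and has anisotropy r1. Provided that binding leaves brightness unchanged, a bound fraction f gives

r = r0 + (r1 − r0) × f.

For one-site binding with probe well below the dissociation constant Kd, protein concentration P gives f = P / (Kd + P). Fit this to each titration and compare the Kd estimates with their confidence intervals. If the repressor domain shows no binding, report only a lower bound for its Kd.

An extra term would be needed if this were a reporter assay in developing tissue. There, the fusion can raise unrelated enhancers a few fold, perhaps through general activation or differentiation, so a candidate's fold change must clearly exceed that of an enhancer from an unrelated cell type. These wells hold purified components, with no transcription or differentiation. That term is absent, and the ordinary fit answers her question.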